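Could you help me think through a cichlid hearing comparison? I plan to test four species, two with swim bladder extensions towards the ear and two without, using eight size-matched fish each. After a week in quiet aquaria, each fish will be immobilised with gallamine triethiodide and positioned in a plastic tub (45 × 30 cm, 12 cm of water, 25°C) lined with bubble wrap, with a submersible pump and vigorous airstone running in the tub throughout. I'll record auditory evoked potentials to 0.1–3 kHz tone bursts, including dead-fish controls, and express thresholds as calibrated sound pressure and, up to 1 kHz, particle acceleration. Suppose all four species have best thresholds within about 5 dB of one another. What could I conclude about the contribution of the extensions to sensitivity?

Let's start with what the fish hears besides our tones. The pump produces hum and vibration, and the airstone adds broadband noise, with bubbles ringing into the kilohertz range. Both are centimetres away. Averaging cleans up our electrode trace, but it cannot undo masking inside the ear, and dead fish only reveal stimulus artefacts.

Would that noise be enough? Extensions can improve pressure sensitivity by tens of decibels, roughly, but only if the background is low enough. Vigorous bubbling in this tub will probably mask the best ears, raising their thresholds towards those of the others. Converting to particle acceleration cannot recover the difference.

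Bubble wrap also acts as a pressure-release boundary, changing the ratio of pressure to motion, but measuring both at the fish largely handles that. Gallamine can weaken ventilation, although with irrigated gills it is unlikely to equalise four species.

So we could not conclude that the extensions contribute little. Agreement within 5 dB most likely reflects a shared masking floor. We should remove the pump and airstone, irrigate the gills by gravity from a separately aerated reservoir, record the noise spectrum at the fish and repeat. If the extensions help, those species' thresholds should drop further, especially from several hundred hertz upwards.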